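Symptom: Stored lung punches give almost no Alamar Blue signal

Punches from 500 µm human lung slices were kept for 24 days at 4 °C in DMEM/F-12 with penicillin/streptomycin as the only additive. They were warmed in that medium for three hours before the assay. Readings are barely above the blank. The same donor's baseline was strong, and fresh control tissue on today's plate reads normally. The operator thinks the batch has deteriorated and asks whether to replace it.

The operator's reading is right. Ordinary culture medium preserves lung slices poorly in the cold, and almost no activity should be expected after three weeks. The normal fresh control shows that the dye and reader work.

Low readings can also follow three to four weeks in TiProtec containing deferoxamine and LK 614, where the iron chelators can depress metabolism without worsening live/dead staining. These punches were in plain medium and never received either compound, so that explanation does not apply.

1. Document the loss as percent activity remaining, 100 × (stored − blank) / (baseline − blank), and retire the batch.
2. Store replacement punches at 4 °C in 500 µL of TiProtec with 1% penicillin/streptomycin.
3. Aim to use them within 14 days, when either version of TiProtec is suitable. If another 24-day hold is unavoidable, use the chelator-free version and expect to keep roughly half the fresh activity.
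4. Verify recovery on spare punches after the full hold and rewarming, because that estimate rests on limited evidence.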